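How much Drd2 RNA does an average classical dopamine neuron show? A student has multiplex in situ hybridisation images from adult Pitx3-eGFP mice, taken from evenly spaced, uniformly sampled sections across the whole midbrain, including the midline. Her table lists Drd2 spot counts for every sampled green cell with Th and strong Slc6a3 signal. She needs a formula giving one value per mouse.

An average over subtypes is Σ(wₖ × mₖ), where mₖ is a subtype's mean and wₖ its tissue share. This goes wrong in dissociated, GFP-only pools, because Pitx3 also marks Dat-low neurons, many non-dopaminergic, which isolation can greatly enrich.

Her cells were counted in place and identified by Th and Slc6a3. Each subtype's sampled share, nₖ/N, therefore already estimates wₖ. Substituting gives Σ(nₖ × mₖ)/N, which is total spots divided by total cells. She should take that ordinary mean for each mouse and treat mice as replicates.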